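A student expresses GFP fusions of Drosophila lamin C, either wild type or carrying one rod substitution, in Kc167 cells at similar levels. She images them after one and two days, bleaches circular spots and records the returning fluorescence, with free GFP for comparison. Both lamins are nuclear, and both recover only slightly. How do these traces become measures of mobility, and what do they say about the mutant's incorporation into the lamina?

Begin with a spot containing molecules that exchange during the recording and molecules that stay put. Let M be the fraction that exchanges.

Bleaching lowers the signal from F(pre) to F(post). Only the exchanging share of that loss is replaced. After correction for background and overall fluorescence loss, the plateau is therefore F(post) + M × [F(pre) − F(post)]. Rearranging gives

M = [F(plateau) − F(post)]/[F(pre) − F(post)].

For speed, diffusion in a plane produces a mean squared displacement of 4Dt. Setting this equal to the squared spot radius w² at the recovery half-time t gives the estimate

D ≈ w²/(4t).

Neither expression identifies what holds the stationary molecules. In a farnesylated lamin, either polymerization or membrane attachment could do it, and either could produce a rim. Separating those causes requires wild type and mutant with and without farnesylation. Fly lamin C, however, has no CaaX motif and receives no farnesyl group. That cause drops out, and the ordinary comparison of her two constructs applies.

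She should proceed as follows.

1. Because binding differs by location, calculate M and D separately for rim, nucleoplasm and any cytoplasmic pool, comparing the constructs within each. Free GFP shows unrestrained movement.
2. Because import takes time, classify about 200 cells per construct at both 24 and 48 hours. At least 75% of the signal in one compartment makes a cell nuclear or cytoplasmic, and anything less makes it mixed.
3. Because a mutant might bind endogenous lamins without polymerizing well itself, test purified protein. Hold it at 0.1 mg/ml in physiological buffer for one hour, spin for 20 minutes at 12,000 g, and compare the soluble share with wild type and a known nonpolymerizing mutant. Sedimentation does not separate filaments from aggregates.

If localization and mobility match, she can take the usual reading that the substitution has no detectable effect on incorporation in these cells.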